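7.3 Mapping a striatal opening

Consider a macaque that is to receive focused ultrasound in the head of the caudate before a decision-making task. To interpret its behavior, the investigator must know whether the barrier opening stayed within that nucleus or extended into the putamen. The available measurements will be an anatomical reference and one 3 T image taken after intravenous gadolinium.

Acquire the contrast image with T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), at a TR of approximately 700 ms and a TE of approximately 6.4 ms. After registration, delineate enhancement in both nuclei.

The sequence matters because it attenuates circulating blood while preserving signal from escaped gadolinium. A slight extension into the putamen can go unseen on MPRAGE, whereas on FLASH, despite the more uniform background, bright vessels can imitate one.

The advantage has not held in every laboratory. Establish it locally by acquiring both spin echo and gradient echo in early sessions, varying which comes first.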